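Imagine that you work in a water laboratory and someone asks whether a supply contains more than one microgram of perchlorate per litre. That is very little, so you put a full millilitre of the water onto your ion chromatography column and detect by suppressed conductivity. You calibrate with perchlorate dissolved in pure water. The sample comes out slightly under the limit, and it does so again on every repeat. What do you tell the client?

Notice that your millilitre of sample contains tens of thousands of times more chloride and sulfate than perchlorate, while your standards contain essentially none. Those ordinary salts make an enormous peak, and perchlorate emerges, misshapen, on its downward slope. You can easily read a third to a half too low. Repeating the run just repeats the error, so your apparent pass may be a failure.

How do you find out? Measure the main anions, take a perchlorate-free water of similar composition, and spike it at the limit and at a higher level. Divide each response by what the same concentration gives in pure water. That is your recovery. Do this at several injection volumes, and expect it to drop as volume rises and as concentration falls. The loop that makes your standards look best may serve your samples worst. Pick one with enough sensitivity and 85 to 115 percent recovery. Results from different labs disagree here, so do run the test yourself.

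If you cannot get there, dilute, provided you can still quantify the peak. Otherwise, strip out the sulfate, chloride and carbonate with barium, silver and hydrogen-form cartridges. Wash them with 15 mL of water, keep the loading rate to 2 mL per minute at most, and let the first 6 mL go to waste. Supply calcium chloride unless you know there is enough calcium for the barium resin. Look for resolution of 1.3 or better, and send blanks and low spikes through the same treatment. Going below about 1.5 micrograms per litre needs further validation, and wastewater can defeat this cleanup altogether.

Now, back to your client. Divide the original reading by the recovery for that water, volume and level. If the answer tops the limit, report a probable exceedance, and confirm it with mass spectrometry or with standards made in matching water.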